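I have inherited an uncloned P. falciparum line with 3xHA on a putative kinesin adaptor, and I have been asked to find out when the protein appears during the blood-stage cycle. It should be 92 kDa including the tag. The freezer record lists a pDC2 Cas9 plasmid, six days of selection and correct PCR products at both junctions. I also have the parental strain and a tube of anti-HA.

Before I collect time points, what else in these cells could carry HA? I need the plasmid map, since this family often encodes 3xHA-Cas9, and stopping the drug doesn't guarantee its loss. That would put a band around 168 kDa and possibly one around 95 kDa. I could spend weeks charting a piece of Cas9 while my parental lane stayed reassuringly blank. The junction PCRs only tell me about DNA.

So, if the tag is there, my priority is borrowing a line edited elsewhere that still makes this Cas9 and has no other HA. I'll match stages across the three lines, run the gel long and scan it top to bottom. Unless the borrowed line shows 168 kDa, I need another one. I'll believe an adaptor band only if neither control has it.

The fragment's identity is an inference from little evidence, so I'll also try anti-Cas9 and PCR for the plasmid, remembering that the antibody could miss a fragment. If I can't separate the bands, I'll isolate and verify a Cas9-free clone before starting the time course.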